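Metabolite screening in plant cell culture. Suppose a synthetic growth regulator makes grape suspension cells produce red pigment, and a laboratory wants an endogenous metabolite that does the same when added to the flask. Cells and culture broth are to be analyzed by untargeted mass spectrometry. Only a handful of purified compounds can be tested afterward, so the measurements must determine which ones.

Shortlist by specificity to pigment production, keeping decreases alongside increases. To do this, include a related regulator, ideally with the same target, that you have confirmed leaves the cells unpigmented.

Choosing only what accumulates in cells seems natural, but pool size does not reveal flux. In cultured human preadipocytes, a metabolite can fall inside drug-treated cells, rise in the medium and reproduce the drug's effect when added. The link between specificity and activity rests on one metabolite in that system. For grape cells, assume that a falling metabolite remains a candidate until tested.

Profile cells and broth at baseline and after vehicle or either regulator, starting with 24 hours and six biological replicates. Control the false discovery rate, and exclude broth ingredients and changes due to broth alone. Prioritize metabolites altered only by the pigment-inducing regulator (Tukey test, p < 0.05). Look them up in the raw broth files, since intensity thresholds remove faint, real peaks. Then titrate those candidates onto fresh cultures, measuring viability and scoring pigment against vehicle and the active regulator.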